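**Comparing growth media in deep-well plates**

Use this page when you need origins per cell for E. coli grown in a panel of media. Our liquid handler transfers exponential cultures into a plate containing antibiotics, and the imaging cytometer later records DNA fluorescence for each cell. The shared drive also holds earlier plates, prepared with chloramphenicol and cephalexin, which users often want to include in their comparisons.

1. **Load wells to give 300 µg/ml rifampicin and 36 µg/ml cephalexin.** These block initiation and division, respectively. Do not substitute chloramphenicol. Despite arresting translation rapidly, it leaves origins firing for longer and can raise counts by something like a quarter.
2. **Shake for about four hours.** Sample each new medium until its histogram stops changing, because all forks must finish.
3. **Require discrete peaks.** They demonstrate completion only, since rounds begun after dosing also yield whole chromosomes.
4. **Calculate Σ n·f(n) for each well.** Here f(n) is the proportion of cells with n chromosomes, so the sum estimates mean origins.
5. **Keep the earlier plates separate.** Their chromosome counts are upper bounds on origins, given finished replication and no division. Mixing drugs could create a false difference between media.
6. **Include paired wells with 200 µg/ml chloramphenicol plus cephalexin.** Experience varies between laboratories, and no single correction suits all media. The ratio of paired means estimates the excess in each.
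7. **Flag strains with hyperactive or strongly overproduced DnaA.** Rifampicin can fail in them. Origin-to-terminus ratios from untreated cells still describe replication, though not origins per cell.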